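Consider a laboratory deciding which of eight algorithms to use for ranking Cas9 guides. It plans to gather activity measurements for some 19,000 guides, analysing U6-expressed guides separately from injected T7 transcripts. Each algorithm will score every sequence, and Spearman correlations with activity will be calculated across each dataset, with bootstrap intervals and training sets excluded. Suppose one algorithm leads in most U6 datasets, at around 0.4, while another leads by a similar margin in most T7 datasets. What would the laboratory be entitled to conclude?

We would be entitled to conclude that the best available predictor differs between the two kinds of experiment. We should rank guides with the U6 leader when expressing them from a U6 promoter, and with the T7 leader when injecting transcripts made in vitro.

The design supports that choice. We have excluded training sets, so neither algorithm is being rewarded for remembering its own data. We have calculated correlations within datasets, so differences in assay scale cannot create them, and every algorithm faces the same guides. A lead that recurs across most independent datasets is also more persuasive than one large win. Where the runner-up is close, we can bootstrap the paired difference in correlation and treat the two as tied if it is unresolved.

The split makes biological sense as well. A U6 guide must be transcribed inside the cell by RNA polymerase III, which can terminate at runs of thymines, whereas an injected guide is made beforehand and must survive after delivery. Different sequence features can therefore matter in each setting.

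We might wonder whether the method of guide production is really the cause, since U6 data usually come from cultured cells and injection data from embryos. That would matter if we wanted to claim a mechanism or extend the ranking to another system. For choosing a tool for experiments like those tested, it changes nothing, because the winner predicts best in that setting whichever feature is responsible.

Finally, a correlation of around 0.4 is useful but modest. High-scoring guides will work better on average, although some will fail and some low-scoring ones will cut well. We would use the appropriate algorithm to draw up a shortlist, check off-target sites separately, and take perhaps three or four guides per target to the bench.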